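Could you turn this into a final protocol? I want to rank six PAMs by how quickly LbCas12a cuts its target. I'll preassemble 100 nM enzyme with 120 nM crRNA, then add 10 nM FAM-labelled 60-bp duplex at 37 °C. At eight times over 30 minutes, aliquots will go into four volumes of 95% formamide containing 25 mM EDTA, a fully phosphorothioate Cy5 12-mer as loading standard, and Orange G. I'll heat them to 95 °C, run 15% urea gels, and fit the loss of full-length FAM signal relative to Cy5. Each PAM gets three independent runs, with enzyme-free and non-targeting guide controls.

Your tenfold enzyme excess gives single-turnover conditions, so substrate loss should provide a useful rate for each PAM. Weak PAMs may not be saturated at 100 nM, but that is part of the difference you want to measure, provided you report observed rates at this concentration.

Activated Cas12a also degrades single-stranded DNA, which could threaten a loading standard. Yours meets the enzyme only in 76% formamide and 20 mM EDTA, which should stop cleavage with the usual 10 mM magnesium in the reaction, and its phosphorothioate backbone adds protection. Trimming of cleaved products will not affect a fit based on full-length signal, while collateral attack on intact duplex should be comparatively slow. Orange G is unlikely to interfere with either fluorescence channel and should run ahead of the 12-mer. The best PAMs may react within tens of seconds, but eight points weighted towards the start will probably capture them.

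Go ahead with your design. Assemble LbCas12a and crRNA for 15 minutes in your magnesium-containing cleavage buffer, equilibrate at 37 °C, and start with prewarmed duplex to give final concentrations of 100, 120 and 10 nM respectively. Use duplexes that differ only in the PAM and carry FAM on the same strand. Quench aliquots into four volumes of your stop mix at 10, 20 and 40 seconds and 1.5, 3, 7, 15 and 30 minutes. Heat at 95 °C for five minutes, run the 15% urea gels until Orange G nears the bottom, and scan both channels below saturation. Normalise FAM/Cy5 to the enzyme-free control, confirm that the non-targeting control stays flat, and fit each run to a single exponential with a plateau. Rank the PAMs by mean rate across the three runs, giving the spread and reporting a bound for any that cut too quickly or slowly to fit.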